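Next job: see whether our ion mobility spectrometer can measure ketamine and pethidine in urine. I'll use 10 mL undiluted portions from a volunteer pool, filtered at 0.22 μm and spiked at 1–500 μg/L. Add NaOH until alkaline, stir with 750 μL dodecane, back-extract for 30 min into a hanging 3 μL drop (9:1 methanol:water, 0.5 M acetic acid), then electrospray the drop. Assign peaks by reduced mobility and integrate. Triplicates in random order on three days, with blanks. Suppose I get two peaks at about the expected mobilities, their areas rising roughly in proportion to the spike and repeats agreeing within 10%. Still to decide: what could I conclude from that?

I'll start with the NaOH. It converts both drugs to extractable free bases, but it could also hydrolyse pethidine's ester. That ester is hindered, and the free base moves into dodecane, so loss should be small during brief room-temperature handling. Alkali also liberates urinary ammonia and amines, which could consume the drop's roughly 1.5 μmol of acid. Ammonia partitions poorly into dodecane, though, and serious neutralization would show up as weak or erratic signals.

Then there's the drop itself. Some methanol will dissolve into the much larger dodecane volume, shrinking it and changing its composition. That affects enrichment and spray response, but with fixed timing it affects every spike level alike. Proportional areas and 10% agreement across days would show that it is adequately controlled.

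Could urine components or filter extractables supply the peaks? They would appear in my blanks and wouldn't grow with the spike. Two peaks at the expected mobilities that both track the added amount are very hard to explain except as the drugs.

So, with clean blanks, I could conclude that this extraction and instrument detect and measure ketamine and pethidine in this spiked urine pool, with about 10% precision over the range where proportionality holds. I would calibrate with urine standards taken through the same procedure. Before measuring real specimens, I'd still need to check different donors, interference from metabolites and other drugs, and filtration loss, since I spiked after filtering.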